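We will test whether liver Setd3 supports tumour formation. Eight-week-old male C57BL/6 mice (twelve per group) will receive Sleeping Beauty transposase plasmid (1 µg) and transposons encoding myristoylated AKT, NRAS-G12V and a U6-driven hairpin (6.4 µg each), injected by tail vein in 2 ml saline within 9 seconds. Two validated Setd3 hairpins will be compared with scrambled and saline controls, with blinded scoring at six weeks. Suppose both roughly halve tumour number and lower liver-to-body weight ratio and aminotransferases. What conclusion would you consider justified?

Let's follow one hepatocyte. Within seconds, the injected volume backs up through the hepatic veins, stretches the cell and lets plasmids in. It reseals, and the surrounding injury settles over several days. Meanwhile, the transposons integrate, AKT and NRAS switch on, and Setd3 starts falling. The cell then accumulates fat and expands into a clone over weeks. By scoring time, the injection injury is long past and was shared by the controls, so aminotransferases mainly reflect the developing disease.

Could the hairpin itself kill our cell? Strong U6 expression can overload microRNA processing, eliminating would-be tumour founders. But the scrambled hairpin imposes a broadly similar load, and two different Setd3 sequences would each have to be toxic enough to remove about half the founders. That is much less likely than their shared effect on Setd3.

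Our cell might also integrate the oncogenes without the hairpin, or later silence it. Co-delivery is usually efficient, and such escape would shrink the difference, so it cannot explain the reduction. Checking Setd3 in the remaining tumours would show whether we are underestimating the dependence.

We can therefore conclude that Setd3 in the transfected hepatocytes supports AKT/NRAS-driven liver tumour formation in these male mice. The comparison with scrambled carries that conclusion, and the lower liver weight ratio and aminotransferases agree with a smaller tumour burden. Because knockdown begins alongside oncogene expression, we haven't separated initiation from early outgrowth or shown that established tumours need Setd3. That would take inducible knockdown after tumours form.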